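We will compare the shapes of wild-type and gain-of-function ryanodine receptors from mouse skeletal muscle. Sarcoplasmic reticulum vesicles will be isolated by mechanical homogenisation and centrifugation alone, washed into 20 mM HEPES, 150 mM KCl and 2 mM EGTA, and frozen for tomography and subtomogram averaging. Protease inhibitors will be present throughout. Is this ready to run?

Degradation is the familiar hazard with so large a protein, and the inhibitors address it.

A comparison of conformations also raises the question of what surrounds the protein, since a handling aid in great excess can favour one shape. Receptors solubilised in CHAPS with lipid can be nudged open, probably by the detergent, so that a sensitized mutant looks mostly open without agonists while wild type stays closed.

That requires solubilisation, however. These receptors never meet detergent or leave their own membrane, so no control for it is needed. Proceed as drafted.

1. Isolate both sets of vesicles and wash them into the stated buffer.
2. Freeze the grids and collect tilt series from thin ice.
3. Average the receptors and compare their shapes at the resolution achieved.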